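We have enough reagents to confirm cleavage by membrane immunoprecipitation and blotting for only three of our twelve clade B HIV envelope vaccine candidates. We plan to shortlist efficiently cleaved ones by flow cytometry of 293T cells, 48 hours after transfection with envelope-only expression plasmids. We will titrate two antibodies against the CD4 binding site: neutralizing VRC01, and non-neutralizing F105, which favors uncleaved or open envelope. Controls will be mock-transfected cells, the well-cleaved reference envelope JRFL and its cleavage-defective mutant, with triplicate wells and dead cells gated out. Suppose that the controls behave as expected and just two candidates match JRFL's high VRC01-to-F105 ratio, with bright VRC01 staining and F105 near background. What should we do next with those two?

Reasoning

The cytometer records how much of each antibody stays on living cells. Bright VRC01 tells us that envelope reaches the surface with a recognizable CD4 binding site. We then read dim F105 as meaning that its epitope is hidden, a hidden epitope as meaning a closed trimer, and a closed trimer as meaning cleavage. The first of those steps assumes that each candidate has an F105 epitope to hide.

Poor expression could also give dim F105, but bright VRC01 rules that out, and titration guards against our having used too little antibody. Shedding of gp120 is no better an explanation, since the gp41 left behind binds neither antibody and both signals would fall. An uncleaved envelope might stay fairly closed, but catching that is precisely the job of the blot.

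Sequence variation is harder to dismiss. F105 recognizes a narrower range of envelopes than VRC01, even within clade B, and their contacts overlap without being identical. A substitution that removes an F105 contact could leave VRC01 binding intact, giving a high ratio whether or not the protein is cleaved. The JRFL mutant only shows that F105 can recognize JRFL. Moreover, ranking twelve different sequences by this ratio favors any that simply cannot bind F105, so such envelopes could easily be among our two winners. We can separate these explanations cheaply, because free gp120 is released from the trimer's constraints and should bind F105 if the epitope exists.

Yet what would that extra assay buy us? We have reagents for three confirmations and only two candidates asking for them. An intact epitope would send a candidate on to the blot, while an absent one would leave its cleavage open, with none of the other ten holding a stronger claim to its place. Either way we would choose the same two.

Nor could epitope loss carry a mistake through to our final conclusion. The blot distinguishes uncleaved gp160 from gp120 by their sizes, regardless of whether F105 recognizes them. The staining only has to provide a reasonable shortlist. Because VRC01 is bright on both, their ratios rest on abundant, accessible surface envelope rather than on two signals hovering near background, and they reproduce the pattern of our cleaved reference.

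Both should now go forward to the planned membrane immunoprecipitation and blot, with JRFL and its cleavage-defective mutant as comparisons if reagents allow. We have good grounds to regard them as probably well cleaved, and we can reserve the firm description until we see their bands.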